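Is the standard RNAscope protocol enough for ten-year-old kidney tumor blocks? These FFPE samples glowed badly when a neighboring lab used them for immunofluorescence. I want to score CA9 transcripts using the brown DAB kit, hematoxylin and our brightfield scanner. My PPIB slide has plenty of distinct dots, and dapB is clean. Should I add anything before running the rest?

Yes, the standard protocol is enough. Tissue glow becomes a problem when RNAscope dots are read by fluorescence. With Opal detection, you would deal with it by photobleaching in alkaline peroxide between AMP3 and the first HRP reagent, since treatment before hybridization harms staining. You are reading DAB by transmitted light, where autofluorescence does not interfere, so bleaching would risk signal for no benefit. Pretreat, hybridize, amplify and develop as the kit directs, keep both controls in each run, and score the brown dots normally.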